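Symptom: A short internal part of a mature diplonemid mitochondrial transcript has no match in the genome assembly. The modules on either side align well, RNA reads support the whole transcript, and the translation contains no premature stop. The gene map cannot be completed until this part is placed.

Likely cause: Dense A-to-I and C-to-U editing may have stopped the aligner before a module's true end.

Remedy: Before adding a mini-module, extend both neighbouring matches into their genomic flanks, in transcript orientation and without gaps. Allow only genomic A opposite cDNA G and genomic C opposite cDNA T as differences. Very short fits can be accidental, and leftover junctional Ts may be appended uridines. If the extension holds and DNA reads exclude variants, enlarge the existing module. Otherwise, search all DNA data with the same allowances and leave the part unassigned until found.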